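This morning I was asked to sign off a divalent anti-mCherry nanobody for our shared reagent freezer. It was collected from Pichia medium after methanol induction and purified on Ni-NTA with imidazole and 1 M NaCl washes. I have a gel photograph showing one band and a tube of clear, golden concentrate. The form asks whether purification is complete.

A quick yes would pass pigment off as pure protein. That gold suggests Pichia pigment, which grips proteins despite salt and imidazole and goes unseen on gels. I will dialyze an aliquot, rebind it to Ni-NTA, and run through 20 column volumes of buffer with 1% LDAO, followed by 30 detergent-free volumes before eluting. The detergent matters, since Triton X-100 leaves the pigment attached. Few nanobodies have been treated this way, so I will check recovery and binding against the original. I will sign when those hold and 350–500 nm reads at baseline.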